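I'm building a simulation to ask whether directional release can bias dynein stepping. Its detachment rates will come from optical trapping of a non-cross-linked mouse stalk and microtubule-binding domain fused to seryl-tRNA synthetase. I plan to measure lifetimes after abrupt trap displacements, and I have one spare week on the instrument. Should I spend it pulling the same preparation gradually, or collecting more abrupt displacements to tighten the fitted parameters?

Most people would collect more jumps and fit a tighter curve. That improves precision while hiding the larger issue: this fusion releases faster forward under jumps but has no detectable directional preference under slow ramps. Your simulated stepping bias could depend on which assay supplies the rates.

Spend the week on gradual pulls. With the trap stationary, drive the stage in both directions so that stiffness times speed is about 5.6 pN/s. Accept only attachments formed at zero load, and measure the real loading rate r(F) from linear fits over the 200 ms preceding rupture. For forces above 0.5 pN, multiply r(F) by the probability density of rupture forces and divide by the surviving fraction. This gives detachment rates you can plot against the jump rates.

Compare each direction only where both datasets are well populated. Where they match, use the jump parameters within that range. If they differ, as you should expect for forward pulls, run the simulation with each set, present both, and describe any stepping bias found with only one as protocol dependent.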